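How can a list of plant gene functions lose part of root development? It happens when every category marked non-plant is deleted with its subcategories, although some of those describe real plant processes. Any blanket exclusion based on typical members risks removing legitimate exceptions unseen.

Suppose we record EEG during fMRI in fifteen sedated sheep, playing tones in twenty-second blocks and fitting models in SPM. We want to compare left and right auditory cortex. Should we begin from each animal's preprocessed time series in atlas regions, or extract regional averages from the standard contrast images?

Contrast images have already been through a blanket exclusion. By default, SPM drops any voxel that fails to exceed 80% of global mean intensity in even one volume. Darkened cortex would be the legitimate exception, lost like the root functions. Averaging the survivors could compare a whole region with a fragment and suggest a false side difference.

Begin from the time series. In humans, EEG equipment, probably its cables, can dim real cortex out of the default mask, and extraction from contrast images cannot bring it back. To learn whether sheep are affected, overlay their masks on the anatomy and look for matching shadows in the mean images. Model any omitted tissue that retains signal, using a lower intensity threshold and an explicit brain mask. Compare sides with matched coverage, after checking each side's temporal signal-to-noise ratio.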